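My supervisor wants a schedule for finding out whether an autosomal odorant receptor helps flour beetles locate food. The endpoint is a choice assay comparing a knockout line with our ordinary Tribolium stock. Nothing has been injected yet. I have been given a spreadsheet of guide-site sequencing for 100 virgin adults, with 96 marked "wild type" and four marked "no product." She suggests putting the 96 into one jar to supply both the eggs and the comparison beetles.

The choice assay only answers her question if the comparison beetles have a working receptor, and this spreadsheet doesn't establish that. A chromosome missing a primer site contributes nothing to a trace. One such chromosome gives a "wild type" entry, and two give "no product." I need to resolve this before anything goes into a shared jar.

First, I'll retest the candidates at the target exon, an adjacent exon and an unlinked locus. If everything fails in a sample, I'll extract again. If the unlinked locus works while the target keeps failing, I'll suspect a deletion.

Second, I'll map the missing stretch with short amplicons and sequence cDNA between the surviving exons. Affected beetles get a separate vial.

Third, I'll budget for losses. Four true homozygotes in 100 would mean q = 0.2 under random mating, and a carrier fraction of 2q(1−q) = 0.32. I should expect to reject about a third. Even if all four blanks prove to be bad extracts, a rarer allele could remain.

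Fourth, and most important, each founder of either sex must show two copies. I'll use digital PCR to divide target concentration by that of a single-copy autosomal reference. Values around 1 pass, and values around 0.5 indicate carriers. I have no validation for this stock yet, but offspring of a deletion homozygote and an intact beetle would provide a one-copy standard.

Fifth, I'll set up single pairs and check their offspring's copy number and food finding before combining families. Injections can start then.

Finally, any apparently homozygous knockout must have two copies and parents that both carried the edit, since an edit opposite a deletion reads the same way.

I'll put an extra generation into the schedule. Otherwise, receptorless beetles among the controls could make a useful receptor seem unimportant.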